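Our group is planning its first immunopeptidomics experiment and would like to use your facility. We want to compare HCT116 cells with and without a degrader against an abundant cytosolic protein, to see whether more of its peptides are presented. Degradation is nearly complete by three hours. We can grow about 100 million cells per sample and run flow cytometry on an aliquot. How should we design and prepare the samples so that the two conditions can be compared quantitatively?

Please prepare at least three independent replicates per condition, each of 100 million cells, with degrader and matched DMSO handled together. I would harvest at about four to six hours, allowing time for peptides to reach the surface before the burst fades. A spare pellet lets us pilot target detection first.

Count the cells, wash twice in cold PBS, snap-freeze dry pellets, store at minus 80°C and ship on dry ice. Check degradation, viability and surface W6/32 staining on aliquots.

We would process all samples together by W6/32 immunoprecipitation, ideally adding heavy peptide-loaded HLA complexes to the lysates to correct for recovery. Heavy free peptides are cheaper but miss immunoprecipitation losses. Compare per cell as well as against unrelated peptides. A strongly binding target peptide might raise the level of its presenting allotype, so scaling to HLA amount could understate your effect. Send us the target sequence beforehand so we can plan targeted measurements.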